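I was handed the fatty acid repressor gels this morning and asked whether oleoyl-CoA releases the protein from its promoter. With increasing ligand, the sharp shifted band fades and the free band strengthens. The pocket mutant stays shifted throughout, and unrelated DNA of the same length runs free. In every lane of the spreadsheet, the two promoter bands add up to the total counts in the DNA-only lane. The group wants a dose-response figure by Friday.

Normally I would plot free probe against ligand and call the rise release, and the weakness there is that probe can also come back from precipitate. That happens when protein drags DNA into nonspecific aggregates and the ligand keeps it soluble. The mutant would be no protection, since either effect needs ligand binding. I would expect counts stuck in the wells or absent from the low-ligand lanes, and free probe rising without a matching loss of complex.

But these two bands already account for the whole input at every dose, measured against the DNA-only lane. That leaves no appreciable insoluble pool, and whatever the free band gains, the complex loses. The sharp band and unshifted unrelated DNA also tell me the binding is specific.

So the ordinary reading is right, and I have no reason to add solubility tests or another instrument. I will plot the free fraction against oleoyl-CoA, fit the half-maximal concentration under these conditions, and show the mutant alongside. The legend will say that the ligand releases the repressor from this promoter in vitro.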